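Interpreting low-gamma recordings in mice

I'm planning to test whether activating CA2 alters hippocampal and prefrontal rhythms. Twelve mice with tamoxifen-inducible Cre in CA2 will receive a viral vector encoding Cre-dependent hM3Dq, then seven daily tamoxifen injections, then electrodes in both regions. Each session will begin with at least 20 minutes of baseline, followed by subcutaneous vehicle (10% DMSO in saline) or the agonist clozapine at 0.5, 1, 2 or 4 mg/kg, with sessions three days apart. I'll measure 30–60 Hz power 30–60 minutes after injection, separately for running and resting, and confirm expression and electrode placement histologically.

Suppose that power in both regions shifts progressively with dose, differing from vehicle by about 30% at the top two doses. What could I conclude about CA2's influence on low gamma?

Your clozapine and vehicle sessions differ in two ways: hM3Dq is activated, and the whole brain is exposed to an antipsychotic. Clozapine is a potent DREADD agonist, usually used for that purpose at roughly 0.01–0.1 mg/kg. Your top doses are at least twenty times the upper end of that range, and they substantially engage native serotonin, histamine, muscarinic and adrenergic receptors. Such doses can sedate mice and alter hippocampal and prefrontal oscillations, so a 30% change without any DREADD is quite plausible.

Nothing in the design cancels this. The baseline and vehicle sessions contain no clozapine, and histology shows only where the receptor and electrodes are. Dose dependence doesn't help, because native receptor effects also grow with dose. Indeed, hM3Dq should already be strongly engaged at 0.5 mg/kg, so an effect that keeps growing toward 4 mg/kg points, if anything, toward other targets.

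Separating running from resting removes some of the behavioral difference, but a sedated mouse may run more slowly, and its rest may be drowsiness rather than alert immobility. That could add appreciably to the shift. Matching speed and arousal would help, although the drug's direct effects on the circuits would remain.

You could conclude that clozapine changes low-gamma power in these mice, but you couldn't attribute the change, or even its direction, to CA2. I would expect mice without hM3Dq to show a shift at your top doses too. Add animals given a Cre-dependent fluorophore-only virus, with identical tamoxifen, surgery and dosing, and test whether the drug response differs between groups. Also lower clozapine to roughly 0.01–0.1 mg/kg, or use deschloroclozapine at about 0.1 mg/kg. A change confined to the hM3Dq mice at matched speed would show that activating CA2 influences low gamma.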